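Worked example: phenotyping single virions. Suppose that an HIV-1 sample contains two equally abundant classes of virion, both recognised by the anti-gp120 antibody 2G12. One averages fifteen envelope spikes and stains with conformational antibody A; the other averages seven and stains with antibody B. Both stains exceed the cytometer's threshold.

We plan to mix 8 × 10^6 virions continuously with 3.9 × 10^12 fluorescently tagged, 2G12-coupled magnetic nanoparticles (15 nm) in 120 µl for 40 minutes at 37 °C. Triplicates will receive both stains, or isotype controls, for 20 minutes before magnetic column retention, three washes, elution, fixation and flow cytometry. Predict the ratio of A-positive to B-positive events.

A virion entering this mixture is surrounded by nanoparticles at about 54 nM, nearly 500,000 for every virion. It collides with them many times a second and faces no meaningful competition from other virions. With a rough association constant of 10^5 per molar per second, each accessible spike acquires a particle in about three minutes. Even with tenfold slower binding, most spikes would be occupied by 40 minutes.

The main question is whether a seven-spike virion is left behind more often than a fifteen-spike one. That would matter if capture were brief or particles scarce, when the ratio could approach 15:7. Here, even at only 70% occupancy, the two would carry roughly five and ten particles, and almost none would carry zero. Both should therefore be held by a high-gradient column suited to these particles. Shifting the ratio to 1.5:1 would require losing a third of the seven-spike class while keeping all of the other, whereas the likely losses are confined to its sparsest members.

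The virion must also keep its envelope phenotype. Forty minutes at 37 °C is short compared with the hours over which spikes typically decay, and 2G12 binds outer glycans without driving the opening that CD4 induces. During the next 20 minutes the virion binds A or B, sufficiently to exceed the threshold as stipulated. It then sits on the column while free antibody washes away, with multivalent attachment limiting particle loss, and is eluted and fixed. Its conformation has thus been recorded before fixative can alter it.

At the laser, each virion counts once, however bright it is. The expected ratio of A-positive to B-positive events is therefore about 1:1, with spike number affecting brightness much more than event counts.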